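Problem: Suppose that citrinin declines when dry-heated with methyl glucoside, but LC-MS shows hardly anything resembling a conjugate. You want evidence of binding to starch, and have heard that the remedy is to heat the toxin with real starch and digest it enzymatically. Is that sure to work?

Yes, starch gives detectable conjugates, whereas methyl glucoside gives traces at best. Whether they formed during dry heating takes a control to establish. Heat dried citrinin and starch at 140 °C for 60 minutes, then digest with heat-stable α-amylase at 95 °C for 30 minutes. In parallel, digest heated starch given equal citrinin at the last moment. Extract m/z 369.154 and 531.207, which allow for losing water and CO₂. If both digests look alike, first try washing away free citrinin before digesting. If the co-heated sample dominates, attribute the conjugates to heating.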